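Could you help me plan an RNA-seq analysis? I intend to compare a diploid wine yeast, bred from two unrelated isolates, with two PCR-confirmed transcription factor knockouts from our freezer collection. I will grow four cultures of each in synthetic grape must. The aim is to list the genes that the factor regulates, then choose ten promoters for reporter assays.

Sequence the genomes of both knockouts and their immediate parent before you extract any RNA. In a heterozygous diploid, every recovered null can have loss of heterozygosity (LOH) across most of the edited chromosome, unseen by deletion PCR. This is known at KSR1 in SC5314-derived Candida albicans, which is reason to check your yeast. Expression changes caused by newly homozygous alleles would enter your target list, however well the cultures and clones agreed.

1. Find the parent's heterozygous sites and plot alternate reads / total reads at each in both knockouts. Runs at 0 or 1, where the parent sits near 0.5, reveal LOH. Examine the deletion's flanks closely.
2. Calculate 2 × mean window depth / median nuclear depth in 500-base windows, to distinguish copy-neutral LOH from a missing chromosome.
3. Keep knockouts with parental heterozygosity and no other suspect changes. Should neither qualify, rebuild, genotyping the new nulls beside unscreened controls edited the same way.

Treat expression in any null with large LOH as confounded, and choose your ten promoters only from strains that pass.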